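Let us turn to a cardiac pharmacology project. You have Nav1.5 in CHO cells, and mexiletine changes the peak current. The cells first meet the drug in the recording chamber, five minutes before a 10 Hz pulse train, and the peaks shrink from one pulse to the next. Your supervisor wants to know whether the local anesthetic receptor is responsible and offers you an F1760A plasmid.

Should you accept it? There is a circumstance in which I would hesitate. When cells live in mexiletine for a day and show extra current after washout, the drug seems to act like a chaperone. That effect persists in F1760A and is lost in Y1767A, so the offered plasmid alone could persuade you that the region does not matter.

But look at when our cells met the drug. They have had five minutes, and the current falls pulse by pulse. You are watching block of channels already in the membrane, and F1760 is the chief residue for that. So take the plasmid.

Run identical trains on wild type and mutant, before and during drug application, from a holding potential at which both are fully available. For each train, divide the last peak by the first and subtract that from one. Then subtract the drug-free value, since a mutation can itself change recovery from inactivation. If the remaining decline is much smaller in F1760A, you have good support for the familiar receptor.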